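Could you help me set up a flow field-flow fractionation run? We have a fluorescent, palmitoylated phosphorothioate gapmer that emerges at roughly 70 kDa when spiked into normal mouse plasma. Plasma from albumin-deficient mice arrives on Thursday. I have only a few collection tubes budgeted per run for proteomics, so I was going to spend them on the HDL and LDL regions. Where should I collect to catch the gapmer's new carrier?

The usual plan assumes that losing albumin sends the conjugate to lipoproteins, but it overlooks proteins that grip the phosphorothioate backbone. Your instrument separates by size, so it cannot distinguish albumin from histidine-rich glycoprotein, a scarce, tight binder and a plausible but unconfirmed carrier.

Collect 60–80 kDa first, since the signal may well stay there. Measure Kd for that protein, transferrin and the lipoproteins. Rank them by binding-site concentration in the deficient plasma divided by Kd, and allocate your remaining tubes accordingly. Name a carrier only after depletion removes its signal and add-back restores it.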